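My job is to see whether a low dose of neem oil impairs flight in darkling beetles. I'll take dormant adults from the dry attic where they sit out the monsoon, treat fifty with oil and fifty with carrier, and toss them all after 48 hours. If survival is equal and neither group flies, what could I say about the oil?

I'd be looking for damage to a function that nothing is forcing into use. An impaired system and a sound one can look identical while both are idle. Fish larvae weakened by steroids show this: their muscle appears intact until warmth sets them swimming, probably because it takes strain to detach the fibres.

The oil is my steroid, and takeoff is the exertion I might never obtain. Dormant darkling beetles can be entirely unresponsive to tossing while able to fly. Two zeros could tempt me to say that dormancy had already abolished flight and the oil was irrelevant. In fact I'd have learned nothing about its effect on flight.

I need controls that take off. These beetles flee wetness, which probably supplies the missing motive, so I'll put them on an earthen tile half covered by water, with a moat on every side. I'll first confirm that untreated dormant beetles fly from it and choose a fixed cutoff. Then I'll test both groups one beetle at a time, logging water entries separately, and compare the fractions that escape by air.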